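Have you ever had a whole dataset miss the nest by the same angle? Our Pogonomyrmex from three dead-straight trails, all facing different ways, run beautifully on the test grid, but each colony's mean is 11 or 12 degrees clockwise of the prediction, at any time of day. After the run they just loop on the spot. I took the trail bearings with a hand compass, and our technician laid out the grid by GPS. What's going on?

My bet is magnetic declination. Your compass gives bearings from magnetic north, while a GPS layout normally uses true north or map grid north. Mixing them rotates every prediction by the same angle, whatever the trail direction or time of day. Ants running clockwise of the prediction would fit a declination of 11 or 12 degrees east, which is about right for parts of the western United States.

Put your coordinates and collection dates into NOAA's online declination calculator, then ask your technician which north they used and check whether the compass has a declination adjustment set. If the numbers match, add the easterly declination to your trail bearings and recalculate the predictions. A UTM layout also needs a small correction for grid convergence. You won't have to repeat any runs, but use the published value, since correcting by the ants' own offset would be circular.

For a quick field check, sight along the grid's north line with the same compass. It should read about 348 or 349 degrees if the mismatch explains everything. If it does, but your local declination is quite different, suspect a misadjusted compass or a rotated grid. A second compass, held well away from phones, vehicles and steel stakes, will separate those. Handheld GPS positions can be several metres out, easily enough to skew a short baseline. Either way, measuring trails and grid with one instrument cancels the error.

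Only if the two references agree would I look at the ants. In that case, repeat a few releases on a second grid with a different skyline. Straight runs ending in loops are just what you'd expect from ants running off a home vector and then searching, so they seem to be navigating perfectly well.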